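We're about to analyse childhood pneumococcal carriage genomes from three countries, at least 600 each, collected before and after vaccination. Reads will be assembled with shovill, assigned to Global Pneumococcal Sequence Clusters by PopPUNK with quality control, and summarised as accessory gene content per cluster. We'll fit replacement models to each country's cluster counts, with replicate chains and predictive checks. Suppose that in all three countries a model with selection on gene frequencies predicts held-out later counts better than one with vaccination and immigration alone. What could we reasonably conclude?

The comparison asks whether accessory gene content helps to predict which lineages expand after vaccination. With vaccination and immigration alone, surviving lineages grow largely in proportion to their starting frequencies and immigrant supply. Selection on gene frequencies instead favours those carrying genes depleted by the loss of vaccine types. Extra parameters would not by themselves improve held-out predictions, so greater flexibility is a poor explanation for success in three countries.

One risk is that assembly or clustering errors create the advantage. Fragmented assemblies can lose genes, and mixed carriage samples can add them. However, quality control and summarising across each cluster limit those errors, and both models are scored against the same counts. Errors would have to track later lineage success in all three countries, which is unlikely. Scattered mistakes would more probably weaken the signal. Equilibrium gene frequencies should, as usual, come from the pre-vaccine samples only.

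A more substantial limit is that accessory genes are inherited together with the rest of a lineage. Gene content could partly stand in for serotype, metabolic niche or another linked trait under balancing selection. Linkage is strong enough in pneumococci to prevent attribution to particular loci, but it does not undo the predictive gain. Shuffling gene profiles among clusters, or fitting a model that stabilises lineage frequencies directly, would help if a sharper mechanistic claim were wanted.

The reasonable conclusion is that selection on gene frequencies captures reproducible structure in post-vaccine replacement that vaccination and immigration alone miss. This supports negative frequency-dependent selection on accessory genes, or traits linked to them, and justifies preferring that model for forecasting in comparable populations. It does not identify the responsible genes, show that selection is equally strong in each country, or exclude mechanisms that were not compared.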